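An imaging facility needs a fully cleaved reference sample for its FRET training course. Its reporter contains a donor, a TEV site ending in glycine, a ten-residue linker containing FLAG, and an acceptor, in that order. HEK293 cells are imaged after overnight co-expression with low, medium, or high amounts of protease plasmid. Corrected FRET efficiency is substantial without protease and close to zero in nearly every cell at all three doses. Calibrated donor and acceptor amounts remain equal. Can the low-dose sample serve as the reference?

The answer follows from what each molecule contributes to the signal.

First, let an intact reporter transfer energy with efficiency E₀, measured in cells without protease after correction for bleed-through and direct acceptor excitation. Once the reporter is cut, its halves diffuse apart and transfer essentially none.

Second, let u be the fraction of donors still in intact reporters. A cell's efficiency averages over both populations, so E = uE₀ + (1 − u) × 0 = uE₀.

Third, divide by the control. The ratio R = E/E₀ equals u, and the cleaved fraction is approximately 1 − R.

Fourth, connect this endpoint to speed. Assuming first-order cleavage with effective rate k over time t gives R = exp(−kt). This is approximate because cells keep making both proteins. When kt is small, R is large and sensitive to each cell's protease level. When kt is large, R lies near zero and extra protease changes little.

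Fifth, ask whether anything puts this sample in the slow regime. That can happen when a site directly abuts a folded domain, which probably limits access. Most of the reporter may then survive overnight. A substitution after the cut that multiplies the rate by f leaves exp(−fkt) = R^f, which explains how methionine can then nearly eliminate cleavage. Here, however, glycine is retained and a charged linker already separates the site from the acceptor. Accordingly, R is near zero across doses and across cells.

Sixth, confirm that low FRET does not simply reflect missing acceptor. The calibrated donor-to-acceptor ratio is one, so the acceptor is still present.

The ordinary reading therefore holds. With R near zero, 1 − R is near one, and overnight co-expression has cut essentially all the reporter. The facility can use the low-dose sample as its reference without redesigning anything.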